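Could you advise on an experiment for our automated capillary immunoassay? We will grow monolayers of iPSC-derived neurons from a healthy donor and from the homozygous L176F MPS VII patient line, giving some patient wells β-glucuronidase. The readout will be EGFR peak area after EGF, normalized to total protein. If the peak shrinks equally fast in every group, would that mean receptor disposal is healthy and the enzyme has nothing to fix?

Each peak comes from an antibody detecting one protein in the lysate, so its shrinkage follows that receptor's response to its own ligand, just as a western band would. In these neurons EGFR responds normally whether or not you supply enzyme. The coxsackievirus and adenovirus receptor (CAR), however, stays level when it should drop by over half, and β-glucuronidase brings back a roughly healthy drop. Your matching peaks would miss both facts.

Here is what I would do. Validate a CAR antibody within the instrument's linear range. Keep your three groups and your EGF wells, and add wells given canine adenovirus type 2 fiber knob, plus unstimulated partners for both ligands. Try 200 ng/mL knob for 15 minutes at 4°C, exchange into fresh 37°C medium, and lyse at 0, 0.5 and 2 hours. Those settings come from progenitors, so tune them on healthy neurons. Keep the comparison itself in neurons, as this patient's progenitors show no defect.

Report each receptor separately, and judge the enzyme by whether CAR loss returns.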